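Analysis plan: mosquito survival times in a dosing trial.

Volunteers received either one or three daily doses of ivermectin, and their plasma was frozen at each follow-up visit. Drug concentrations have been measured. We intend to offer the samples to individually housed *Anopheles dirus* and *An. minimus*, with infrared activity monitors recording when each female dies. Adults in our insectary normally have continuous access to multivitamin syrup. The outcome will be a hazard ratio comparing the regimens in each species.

We will restore samples to a hematocrit of 0.45 with fresh, compatible red cells and take exposure as plasma concentration × 0.55. At equal concentrations, plasma alone kills fewer *An. dirus* but more *An. minimus* than whole blood, so no shared correction works. Because reconstitution remains unproven, we will check it against fresh blood at matched, partly lethal concentrations in both species.

Vitamins will stop 48 hours after emergence, followed by 10% sucrose. This appears to help control survival while avoiding most of the drug tolerance that longer supplementation produces in *An. dirus*. Sucrose-only siblings will test that choice.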